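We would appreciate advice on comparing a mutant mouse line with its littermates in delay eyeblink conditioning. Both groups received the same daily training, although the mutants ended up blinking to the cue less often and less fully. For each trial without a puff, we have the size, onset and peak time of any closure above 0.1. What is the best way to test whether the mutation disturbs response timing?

Compare the genotypes at equal blink size. Your threshold lets in minor, randomly timed movements, and these weigh more heavily in poor learners, so raw latencies can suggest a timing defect where none exists.

Plot amplitude against latency by genotype, checking for scattered small events and for the overlap in size that adjustment requires. Then make this your main model, for onset and peak in turn, using each trial's uncentered amplitude:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Also present the fit without amplitude, because adjusting can mask a real change affecting both size and timing.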